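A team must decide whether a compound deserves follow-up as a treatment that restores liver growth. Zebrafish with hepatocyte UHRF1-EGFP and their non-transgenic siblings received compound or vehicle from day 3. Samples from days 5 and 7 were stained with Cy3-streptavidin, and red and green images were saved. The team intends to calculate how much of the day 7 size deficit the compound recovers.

A rescue score taken straight from Cy3 would confuse recovery of staining with recovery of size.

**1. How could that lead to the wrong decision?**

The stain detects endogenous biotin, and by day 7 it disappears from UHRF1 livers while persisting in siblings. A compound that restored growth without restoring staining would look useless. One that restored only staining would appear to regrow the organ.

**2. What must be established before scoring rescue?**

EGFP must give areas comparable to Cy3. Trace day 5 transgenic left lobes separately in each channel, average ln(EGFP area / Cy3 area), and exponentiate. Require a confidence interval near one, relative to a worthwhile rescue, and no trend with size. Failure calls for histology or an independent reporter in both genotypes. This check cannot establish day 7 agreement, so also inspect some older livers anatomically.

**3. Which areas enter the score?**

Use EGFP for both transgenic arms and Cy3 for siblings. From the group means, calculate rescue = (treated transgenic − vehicle transgenic) / (vehicle sibling − vehicle transgenic). Report any return of staining separately.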